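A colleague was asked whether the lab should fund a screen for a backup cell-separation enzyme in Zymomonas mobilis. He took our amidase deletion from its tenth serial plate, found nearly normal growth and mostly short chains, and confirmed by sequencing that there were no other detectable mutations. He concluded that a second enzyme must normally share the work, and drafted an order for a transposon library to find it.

Hold the order, because mildness on the tenth plate does not establish redundancy. Amidase mutants can improve greatly within about five passages despite an apparently unchanged genome, although this rests on one species. He should recreate several independent deletions, freeze them immediately, and record plate growth and the full range of chain lengths. He should then passage them ten times alongside the parent and compare early and late stocks together. Severe early defects would undercut his argument that another enzyme normally suffices. Mild defects at both stages would make the screen a more reasonable investment.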